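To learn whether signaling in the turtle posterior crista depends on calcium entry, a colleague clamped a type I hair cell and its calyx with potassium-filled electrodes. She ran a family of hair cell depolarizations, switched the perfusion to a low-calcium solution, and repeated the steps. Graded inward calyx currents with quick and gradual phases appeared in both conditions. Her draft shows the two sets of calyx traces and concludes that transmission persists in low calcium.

The conclusion depends on the hair cell seal having survived the solution change. If it gave way, her commands could have driven pipette K+ straight onto the afferent, producing a response that needs neither calcium nor a hair cell. Comparing calyx amplitudes would miss the substitution.

I would ask chiefly for the raw presynaptic currents accompanying the low-calcium sweeps, since leak subtraction erases the evidence. They should retain membrane capacity transients with ±10 mV steps around −100 mV, along with voltage-gated activation and tails during larger steps. Lost transients, a much larger holding current and an ohmic relation through the origin would disqualify those sweeps.

She should also see whether the calyx's on and off jumps have become symmetric, and whether the evoked slow time constant matches, within about 10%, the relaxation after stepping the calyx itself by +10 mV. Either would support direct K+ application.

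These signs come from limited mouse recordings, so her own pre-switch traces are the best reference for turtle. She can claim persistence only if the hair cell remained intact in both solutions.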